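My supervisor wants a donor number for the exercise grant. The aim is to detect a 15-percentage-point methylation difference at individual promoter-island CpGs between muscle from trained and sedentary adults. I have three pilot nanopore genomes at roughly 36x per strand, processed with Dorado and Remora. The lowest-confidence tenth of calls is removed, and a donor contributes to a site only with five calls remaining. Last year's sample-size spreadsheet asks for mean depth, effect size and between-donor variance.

Each methylation value comes from reads that are scored individually and then kept or rejected. Some CpGs apparently give ambiguous signals read after read, so they lose most of their calls. The spreadsheet would credit them with over thirty calls, when perhaps a tenth of island sites will have fewer than five. That proportion is poorly established, so the pilots must supply mine.

With the threshold fixed genome-wide, I will extract total calls N and passing calls V for each target and strand. Filter dropout is count(N ≥ 5 and V < 5) over all targets, with N < 5 listed separately.

Then I will simulate cohorts using each site's observed V, our between-donor variance and the 15-point difference, treating V < 5 as missing. I will increase donor numbers until measurable sites reach the desired power, then repeat without sites losing over 10% of their calls.

Recruitment may do little for sites failing in all three pilots. The grant should state their share and note that they may be mostly unmethylated.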